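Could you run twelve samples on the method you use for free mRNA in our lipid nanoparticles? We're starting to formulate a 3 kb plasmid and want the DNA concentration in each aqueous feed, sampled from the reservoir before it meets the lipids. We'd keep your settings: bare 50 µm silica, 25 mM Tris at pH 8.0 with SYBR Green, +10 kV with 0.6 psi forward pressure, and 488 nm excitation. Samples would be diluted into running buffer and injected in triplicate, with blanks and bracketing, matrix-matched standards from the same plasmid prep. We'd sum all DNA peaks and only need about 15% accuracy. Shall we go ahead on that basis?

Bare silica at pH 8.0 is negatively charged, as is the plasmid, so the wall should repel the DNA. Silica binds DNA well in concentrated chaotropic salt, which is nothing like 25 mM Tris. Cationic lipid could coat the wall or hide DNA from the dye, but these samples leave the reservoir before meeting any lipid, so neither route is open.

At +10 kV the plasmid will pull back toward the inlet, while electroosmotic flow and the 0.6 psi carry it toward the detector. That balance already works for mRNA, and long nucleic acids have broadly similar mobilities in free solution regardless of length. I therefore expect the plasmid to arrive in roughly the same window. Such gentle flow through a 50 µm bore is also no real shearing threat to a 3 kb circle.

SYBR Green does more than make DNA visible, since its positive charge alters mobility and its binding changes the twist of the helix. Supercoiled, nicked and linear molecules may consequently differ in brightness or peak shape. That would matter with an unrelated calibrant, but standards from the same prep should carry essentially the same mixture of forms, and summing the peaks removes any need to resolve them. The dye responds strongly to double-stranded DNA under 488 nm excitation, and any curvature from dye depletion or detector saturation would appear in the standards that bracket the samples.

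The feed buffer may well be acidic or salty, which could change dye binding and stacking at injection. Dilution into running buffer reduces those effects, and matrix matching reproduces what remains. Small losses to vial walls should likewise be shared by standards at similar concentrations. Dye or DNA lingering in the capillary would show in the blanks, and the triplicates will reveal injection scatter.

I can't find an effect here that is likely to separate samples from standards by anything approaching 15%, and a separate trial would only duplicate the calibration. Yes, let's go ahead with all twelve on the settings and design you propose.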